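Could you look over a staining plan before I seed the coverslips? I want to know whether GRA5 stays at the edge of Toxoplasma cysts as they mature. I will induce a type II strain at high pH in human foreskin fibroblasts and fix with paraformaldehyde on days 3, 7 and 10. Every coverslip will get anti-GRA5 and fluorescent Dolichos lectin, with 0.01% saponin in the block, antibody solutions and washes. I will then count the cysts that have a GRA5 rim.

Change the permeabilization first. Saponin left in the buffers erases the GRA5 rim in over half of day 10 cysts while sparing young ones, so your counts would mimic relocalization. After fixing and quenching, give 0.01% saponin once for 10 minutes, then block, stain and wash without detergent. This preserves the rim, but it leaves day 3 walls unstained by the lectin and may miss GRA5 in the matrix. Keep a companion coverslip in continuous saponin at each age for viewing the wall and interior, and take your rim counts from the briefly treated set.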